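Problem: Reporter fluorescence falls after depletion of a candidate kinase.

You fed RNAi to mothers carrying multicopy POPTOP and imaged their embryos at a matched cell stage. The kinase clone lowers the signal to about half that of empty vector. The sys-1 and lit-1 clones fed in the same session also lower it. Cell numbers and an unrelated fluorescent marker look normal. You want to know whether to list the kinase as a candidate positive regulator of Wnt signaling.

Throwing out this result because POPTOP can mislead would cost you a reasonable candidate. That trouble arises in the L4 uterus and spermatheca, where the array can brighten as nuclear POP-1 builds up and loss of the activator LIT-1 raises it two- to threefold. There, assigning a role takes POP-1 localization and a separate measure such as cell fate.

You imaged embryos, and your lit-1 control went down, as expected after maternal RNAi at this stage. Losing a known activator therefore lowers the signal in your assay, and you can read the kinase result in the ordinary way.

1. Outline the same region in each embryo, using unsaturated images taken with identical settings, and subtract the background.
2. Divide each value by the mean of the stage-matched empty-vector embryos from that session.
3. Set the hit threshold from the variation among controls, and confirm that the decrease exceeds it on independently prepared plates.
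4. Plot the sys-1 and lit-1 controls beside the candidate. Partial dimming with lit-1 is normal in embryos and does not mean the control failed.
5. Report the normal cell numbers and unchanged marker, which argue against developmental delay or a general drop in expression.
6. Repeat with a nonoverlapping RNAi fragment or a mutant allele, as you would for any hit, to guard against off-target effects.
7. If the decrease holds, list the kinase as a candidate positive regulator of embryonic Wnt signaling. You do not need seam cell counts or POP-1 imaging to make that limited claim.

Labs have had mixed results with this reporter, so keep the lit-1 control in your repeats and check that it still falls. If the project moves to another tissue or stage, establish that direction again before carrying over your interpretation.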